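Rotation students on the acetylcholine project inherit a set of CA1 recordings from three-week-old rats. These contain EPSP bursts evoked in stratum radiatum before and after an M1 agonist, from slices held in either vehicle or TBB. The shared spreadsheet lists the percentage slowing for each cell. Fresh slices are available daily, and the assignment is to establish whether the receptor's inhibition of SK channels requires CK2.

1. Recover the baseline time constants in milliseconds. CK2 inhibitors can slow decay themselves, leaving the agonist little to add even while it inhibits SK. The spreadsheet's percentages cannot reveal this.
2. Apply TBB to fresh cells for 20–30 minutes, then repeat in cells already in apamin. Experience elsewhere is inconsistent, so check locally. Slowing in apamin makes the apparent block inconclusive.
3. Base your answer on apamin-sensitive current, because it isolates SK. This step matters most. Incubate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or, to test PKC, 100 nM Go6976.
4. Obtain perforated patches with 80 μg/ml gramicidin to preserve signaling. Add 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.
5. Measure tails after 100 ms steps from −50 to +10 mV at baseline, in agonist and in 100 nM apamin, which defines the non-SK remainder.
6. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) with vehicle. Inhibiting a required kinase brings F toward 1. Give confidence intervals, since small groups cannot exclude a partial contribution.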